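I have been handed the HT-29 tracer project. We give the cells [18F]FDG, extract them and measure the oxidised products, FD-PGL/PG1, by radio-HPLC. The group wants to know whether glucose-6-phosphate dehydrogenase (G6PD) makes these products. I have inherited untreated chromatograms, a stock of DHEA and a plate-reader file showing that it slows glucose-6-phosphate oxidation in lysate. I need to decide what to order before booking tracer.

The standard move is to add DHEA and expect a smaller peak, but inhibition with glucose-6-phosphate cannot tell me which way FDG metabolism will go. DHEA and G6PDi-1 can both raise FD-PGL/PG1 and uptake, even where G6PD knockdown lowers the metabolite.

So I chiefly need siRNAs, against G6PD and separately against hexose-6-phosphate dehydrogenase (H6PD), whose loss may barely matter. I will blot both proteins at around 72 hours. I also need FDG-6-phosphate, to rerun the lysate assay with each substrate, with and without drug.

I will label knockdowns, controls and cells given either inhibitor for an hour in 1 g/L glucose, extract in cold 3:1 methanol and buffered saline, and run anion-exchange radio-HPLC against standards. Lactone plus acid, divided by total peak area, gives my fraction, and multiplying by uptake per cell gives the amount. I will credit an enzyme only if its knockdown lowers the peak.

The evidence is thin and labs disagree, so I must check these directions in HT-29, as should anyone reusing these notes for another line.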